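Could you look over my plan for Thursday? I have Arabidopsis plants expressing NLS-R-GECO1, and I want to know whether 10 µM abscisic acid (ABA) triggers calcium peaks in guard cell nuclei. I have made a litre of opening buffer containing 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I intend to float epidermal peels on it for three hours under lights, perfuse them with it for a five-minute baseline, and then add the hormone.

Make a second bottle without CaCl₂. Even alongside 50 mM KCl, 20 µM CaCl₂ can drive nuclear fluctuations that you would mistake for ABA responses. Open the stomata in your full buffer, then use the second bottle for both the baseline and ABA delivery. You need no chelator. Keep the time without calcium short, since prolonged withdrawal could weaken responses. This advice rests on one laboratory and one sensor, so first compare both buffers in full-length recordings with a vehicle-only switch. Without added calcium, nuclei should stay quiet yet still respond to ABA.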